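When judging by pulse-amplitude-modulated fluorometry whether algae still photosynthesise after long incubation, it is natural to take a respectable dark-adapted Fv/Fm as evidence of activity. Yet Greenland glacier ice algae (Ancylonema), kept in their mixed community at 4 °C for five months, retain an Fv/Fm of about 0.5 with no measurable photosystem II electron transport. That ratio is below the roughly 0.7 of fresh material but reportedly matches active, shaded field populations, a less certain benchmark. The mismatch occurs with or without added fungi, and even when many cells have lost their pigment or collapsed. Pigmentation is no guarantee either: in darkness with Penicillium anthracinoglaciei, most cells stay pigmented while transport is undetectable.

In darkness, the measures diverge within three weeks, with Fv/Fm holding or rising while the maximum relative electron transport rate (rETRmax) falls. In the light, both fall together over that period, and Fv/Fm remains a useful stress indicator there. Transport is still measurable at three weeks in either case, and when it disappears isn't established. Don't assume that other algae, pure cultures or other storage conditions either share the mismatch or escape it.

Fv/Fm measures potential photosystem II efficiency and does not test sustained electron flow, but the source of the lingering signal is unknown. It may come from cells that retain photosystem II while largely inactive, or from a few active survivors whose transport is too faint to detect.

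Run a rapid light curve on the same sample whenever you measure Fv/Fm, starting on day zero. It reveals a loss of measurable transport that the ratio misses. Dark-adapt for at least 5 minutes, then apply nine 20-second steps from 0 to 3,480 µmol photons m⁻² s⁻¹. Start with this approach in similar algae, matching the light range to your fresh material. At each irradiance E, calculate rETR = 0.5 × E × (Fm′ − F)/Fm′, and compare rETRmax with its starting value. Once transport is undetectable, don't use Fv/Fm to rank treatments by photosynthetic activity.

Before trusting a flat curve, measure a filtered blank and active algae diluted to the same raw fluorescence as your sample. If the signal is weak or the curve stays flat, first try concentrated cells and gentler light steps. Undetectable transport does not prove death, so test recovery under favourable conditions before calling cells dormant or dead.

Call aged algae photosynthetically active only when a light curve shows measurable electron transport. With Fv/Fm alone, report only that variable fluorescence persists.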